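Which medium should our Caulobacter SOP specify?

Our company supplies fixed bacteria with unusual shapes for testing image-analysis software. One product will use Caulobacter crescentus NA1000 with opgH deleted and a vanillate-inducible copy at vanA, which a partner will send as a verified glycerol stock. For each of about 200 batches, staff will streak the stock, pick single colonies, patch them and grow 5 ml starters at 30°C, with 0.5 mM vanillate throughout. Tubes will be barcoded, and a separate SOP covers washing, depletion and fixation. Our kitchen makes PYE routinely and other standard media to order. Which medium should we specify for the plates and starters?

The plates and starters need only deliver healthy, genetically unchanged cells, since the unusual shapes are produced later under the depletion SOP. PYE is the usual medium for NA1000 at 30°C, so a different choice requires a reason specific to this strain.

The main assumption is that induced cells are effectively normal on PYE. OpgH makes osmoregulated periplasmic glucans, which generally matter most at low osmolarity, and PYE is dilute. If expression from vanA fell short, routine growth could stress the envelope and favour suppressors that later fail to change shape. A defined medium such as M2G, with more salts, might then seem protective.

That case is weak under the stated conditions. Vanillate is present at every step at 0.5 mM, the usual concentration for full induction, so the cells are being supplied with OpgH and suppressors should gain little advantage. Nothing given suggests incomplete complementation. Nor is M2G necessarily gentler on a compromised Caulobacter envelope, because it changes ionic composition and nutrition along with osmolarity. It would also slow growth and add a special kitchen order.

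Caulobacter can metabolise vanillate, so inducer loss also deserves consideration. However, each plate and starter supplies it afresh, consumption is greatest when growth is already ending, and existing OpgH must be diluted or degraded before depletion takes effect. Finally, 200 batches do not amount to 200 passages. Every batch returns to the verified stock and a single colony, so variants cannot accumulate from one batch to the next.

Specify PYE agar for the streaks and patches and PYE broth for the 5 ml starters, all with 0.5 mM vanillate at 30°C as planned. Confidence in this choice is high, and the workflow needs no additions.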